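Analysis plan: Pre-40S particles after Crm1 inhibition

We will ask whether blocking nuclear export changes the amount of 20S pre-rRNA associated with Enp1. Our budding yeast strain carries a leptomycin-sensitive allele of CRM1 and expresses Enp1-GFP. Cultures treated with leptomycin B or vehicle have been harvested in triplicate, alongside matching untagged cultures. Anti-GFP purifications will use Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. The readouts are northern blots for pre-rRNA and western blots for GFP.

Buffer choice depends on which association has to survive purification. When Crm1 is the bait, this standard mixture can leave all pre-rRNAs at background, including nucleolar 35S. Such experiments call for a phosphate/NaCl buffer with EDTA, fluoride, vanadate and 0.2% NP-40. Here Crm1 is only the drug target. The bait is Enp1, an ordinary assembly factor, and neither readout requires Crm1 to remain on the particles. We will therefore keep the standard magnesium-containing buffer.

1. We will break the cells in the cold with protease and RNase inhibitors, processing the treated, vehicle and untagged samples of each replicate together.
2. We will clear the extracts, match them by A260, and reserve input portions for RNA and protein.
3. Equal amounts of extract will be bound to 25 µl of anti-GFP beads for two hours at 4°C. The beads will then be washed four times in the same buffer.
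4. One fifth of the beads will be used to measure Enp1-GFP recovery. RNA will be extracted from the remainder.
5. Inputs and bound RNA will be probed for 20S and 35S. We will also probe for 27S, a large-subunit precursor, to monitor nonspecific carryover.
6. We will require clear 20S enrichment over the untagged control in the vehicle sample before interpreting a replicate.
7. Using unsaturated signals, we will subtract the matching untagged background from bound 20S and divide by recovered bait. We will report the treated-to-vehicle ratio for each replicate, together with the mean and spread.
8. We will compare that ratio with the change in input 20S, since blocking export can alter how much precursor the cells contain.

A consistent difference will be read as a change in the amount of 20S associated with Enp1 after export inhibition.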